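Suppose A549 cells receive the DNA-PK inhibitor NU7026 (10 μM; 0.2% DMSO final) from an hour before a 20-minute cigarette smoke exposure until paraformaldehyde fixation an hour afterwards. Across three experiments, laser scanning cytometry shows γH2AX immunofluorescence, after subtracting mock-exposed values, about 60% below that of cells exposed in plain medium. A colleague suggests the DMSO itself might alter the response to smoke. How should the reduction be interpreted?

Were I to credit this reduction to NU7026 and be wrong, the hidden step would be comparing drug plus DMSO against plain medium. Mock subtraction removes baseline effects, but it cannot reveal a solvent changing the response to smoke.

The colleague has a real mechanism, since smoke causes oxidative damage and 0.2% DMSO is about 28 mM of a hydroxyl radical scavenger. Could that remove 60% of the response? I estimate a scavenging rate of roughly 2 × 10⁸ per second, against something of the order of 10⁹ from the cell's own constituents. That suggests interception of a minority of freely diffusing radicals, and fewer of those generated by metals bound to DNA. Strong cellular protection generally takes hundreds of millimolar DMSO, and this dose would do little to remove peroxide or smoke aldehydes. A modest contribution seems plausible to me, but the whole reduction does not.

I also need to separate the marker from the damage. DNA-PK phosphorylates H2AX, and the inhibitor is present until fixation, so the signal can fall with the lesions unchanged. ATM and ATR could supply what remains.

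My likeliest reading is that the reduction mainly reflects NU7026, implying that DNA-PK contributes substantially to smoke-induced H2AX phosphorylation. It does not show that the cells suffered less damage. DMSO is unlikely to overturn that reading, although I would run smoke and mock exposures with 0.2% DMSO alone before assigning the full 60% to the inhibitor.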